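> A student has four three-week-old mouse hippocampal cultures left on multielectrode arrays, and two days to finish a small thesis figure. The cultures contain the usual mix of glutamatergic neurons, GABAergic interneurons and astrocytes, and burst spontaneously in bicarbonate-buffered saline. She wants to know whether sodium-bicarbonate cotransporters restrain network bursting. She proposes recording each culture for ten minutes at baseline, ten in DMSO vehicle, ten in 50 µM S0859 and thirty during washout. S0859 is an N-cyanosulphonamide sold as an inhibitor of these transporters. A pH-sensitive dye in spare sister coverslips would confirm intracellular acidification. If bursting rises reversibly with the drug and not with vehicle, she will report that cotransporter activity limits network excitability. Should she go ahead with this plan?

What does the drug touch between entering the bath and changing a burst? It arrives in DMSO with a solution exchange, but the vehicle period covers that, and reversal on washout would argue against drift or damage. Four cultures are few, yet each is its own control, which is adequate for a small figure.

Next, 50 µM of a lipophilic, acidic compound reaches every membrane protein on neurons and astrocytes. I know that S0859 also inhibits monocarboxylate transporters, which carry lactate with protons. Acidification in the sister coverslips would therefore not establish which transporter was responsible, let alone what changed the firing. I also know that several anion transport blockers interfere with GABA-A receptor channels. I am unsure whether this one does, but these cultures contain interneurons, and weakening their inhibition would give exactly the reversible rise she hopes for.

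The direction adds to my doubt. Blocking bicarbonate uptake should acidify cells, and neuronal acidification usually dampens activity. More bursting is possible through altered astrocytic or extracellular pH handling, but it is not the obvious consequence. Every planned control could pass while the conclusion was wrong.

Adding a GABA-A blocker first would test only one alternative and might push bursting to a ceiling. A second transport inhibitor would bring its own side effects. Removing bicarbonate is more direct, because it takes away most of the transporters' substrate while leaving other drug targets available. It will shift baseline activity, so the drug must be judged against a new, stable baseline.

I would have her go ahead, but repeat the sequence on the same cultures in bicarbonate-free HEPES saline at matched pH, with two cultures receiving each buffer first. That fits into two days. If a similar rise persists, an off-target action is likely and she should drop the cotransporter claim. If it disappears while the cultures still burst and have room to increase, she can report a bicarbonate-dependent effect consistent with cotransporter involvement. Her original design supports only the statement that S0859 increases bursting.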